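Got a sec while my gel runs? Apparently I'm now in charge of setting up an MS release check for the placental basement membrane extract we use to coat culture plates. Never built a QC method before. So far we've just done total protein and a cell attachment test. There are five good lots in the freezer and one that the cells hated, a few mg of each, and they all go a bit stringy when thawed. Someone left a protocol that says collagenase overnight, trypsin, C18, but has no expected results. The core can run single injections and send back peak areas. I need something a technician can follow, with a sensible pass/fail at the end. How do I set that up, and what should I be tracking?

I'd compare each lot with a reference pooled from your five good ones, frozen in single-use aliquots. Stringiness is probably gelling matrix or DNA, and it makes sampling unreliable. Thaw on ice and use chilled wide-bore tips; if a little nuclease clears it, it's DNA.

Keep the collagenase, since it helps dissolve the matrix. Collagen IV can still give a strong tryptic signal, probably because its NC1 end domains survive. Treat 50 µg overnight, then take everything, liquid included, into 8 M urea, reduce with 10 mM DTT, alkylate with 25 mM iodoacetamide, dilute to 1 M and digest overnight with 1 µg trypsin before C18.

Track three fixed peptides each for the main laminin chains, collagen IV α1 and α2 (from NC1), nidogen 1 and perlecan, plus collagen I, albumin and hemoglobin as impurities. Express each as a share of total signal, relative to the reference in that batch. Expect roughly twice as much total α1 as α2, but let your good lots set the range. If collagen IV is weak, check for undissolved material and ask whether manufacture involves pepsin, which removes NC1.

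First prepare all six lots in triplicate across different days, keeping peptides with CVs under 20%. Provisionally, pass lots whose matrix markers are within 70 to 130% of reference and whose impurities are below twice reference, provided your good lots fit. Run a blank and duplicate reference digests each time. Disagreeing references invalidate the run, and a failing lot gets one fresh preparation.

Keep the attachment test as a release requirement. If the bad lot passes MS, suspect denaturation or endotoxin, which this won't detect.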